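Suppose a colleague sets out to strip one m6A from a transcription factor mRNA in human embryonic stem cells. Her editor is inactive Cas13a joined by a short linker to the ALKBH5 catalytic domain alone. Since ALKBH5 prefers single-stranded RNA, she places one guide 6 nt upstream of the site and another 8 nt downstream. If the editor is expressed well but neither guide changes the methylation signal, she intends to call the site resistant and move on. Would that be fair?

It would be premature, because she has not tried a guide that covers the adenosine. With this editor, covering guides can lower methylation where adjacent guides fail, despite the enzyme's preference for single strands. That is known at one SOX2 site, with indirect support on other transcripts, so placement is a good suspect for hers. The isolated domain may grip RNA too weakly, or the flanking guides may simply bind poorly.

She should order a 28-nt spacer complementary to positions −14 to +13, counting the adenosine as 0. The best position within the spacer is unsettled, so she should add a second covering spacer shifted by a few bases.

After 48 hours of editor expression, she can measure the site by SELECT, an elongation and ligation qPCR assay. More product, normalised to the transcript's abundance, means less methylation. She needs cells without editor expression, a non-targeting guide, and each covering guide with the inactive H204A fusion. A change that H204A reproduces cannot be credited to demethylation.

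She should keep the site and repeat the experiment with covering guides.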